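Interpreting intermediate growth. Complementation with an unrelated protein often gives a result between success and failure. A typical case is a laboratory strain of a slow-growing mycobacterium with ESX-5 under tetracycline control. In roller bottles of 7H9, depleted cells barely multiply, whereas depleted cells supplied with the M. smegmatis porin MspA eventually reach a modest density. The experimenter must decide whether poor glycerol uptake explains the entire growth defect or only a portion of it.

Porin rescue should be judged in a medium formulated without copper and zinc supplements. Although 7H9 provides only about 4 µM copper and 3.5 µM zinc, each can independently delay a conditional ESX-5 strain expressing MspA. An intermediate curve may therefore conceal full rescue, and it may stay intermediate when copper alone is withdrawn.

Prepare the base from separate chemicals, using glycerol and tyloxapol and excluding albumin and Tween. Begin without iron as well, but restore it first if yields are too low, because its normal dose is not inhibitory. Rescue is complete when depleted porin cells grow like undepleted cells in the same medium, provided that depleted vector cells remain inhibited.

Controls require particular care. Wild type carrying MspA grows normally in 7H9 and reveals nothing of the problem. The conditional strain carrying MspA, however, can lag even when undepleted, and should be compared with its own vector control.

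This guidance derives from a single M. tuberculosis strain on glycerol and may not hold for M. marinum. Verify it by supplementing with each metal in turn.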